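This method is for setting Western blot acceptance criteria for cells treated with an ATP-competitive AKT inhibitor for many hours. Requiring constant total AKT can reject successful treatments. In gallbladder cancer cells, 25–50 µM capivasertib for 24 hours lowers the total AKT signal relative to actin, lowers pS6 (S235/S236) and raises pAKT (S473), without significant viability loss. A weaker AKT band also inflates pAKT/total AKT: halving the denominator doubles the ratio with no rise in pAKT.

Cells may lose AKT protein in response to sustained inhibition, or the antibody may simply bind highly phosphorylated AKT less well. An off-target effect of high doses is also possible. In any case, these inhibitors block AKT even when it is phosphorylated, so downstream signaling can fall whichever way pAKT moves.

Check your inhibitor and cell line against vehicle in about three independent pilots at the planned dose and duration, measuring viability in parallel. Blot total AKT, pAKT, pS6 and a direct AKT substrate (pPRAS40 or pGSK3β), since S6 has other inputs. Use the results to set numerical limits and pAKT's expected direction.

Judge loading independently of AKT, for example by actin, and do not rely on pAKT/total AKT alone. One way to quantify each band is fold change = (band/actin in treated cells) / (band/actin in vehicle).

The first criterion to try is: "Pass if pS6, confirmed by pPRAS40 or pGSK3β, is reduced relative to matched vehicle, with even loading. Lower total AKT is allowed but not required." Before calling a weaker AKT band protein loss, confirm it with a second antibody that binds away from the phosphorylation sites.

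Total AKT also falls with extended A-443654 exposure in HEK-293 cells. However, it stays unchanged with capivasertib in MCF-7 breast cancer cells (as does AKT1 in MDA-MB-231 cells), with ipatasertib in gastric cancer lines, and with GSK690693 in some cells. Expecting stable total AKT is right in such settings. Likewise, pAKT usually rises with ATP-competitive inhibitors, including capivasertib, but 1 µM GSK690693 for 12 hours lowers it in pulmonary artery smooth muscle cells. Whether drug or cell type explains that difference is unclear. Allosteric inhibitors such as MK-2206 lower pAKT.

For other cells, shorter exposures or treated animals, use an independent loading control anyway, and run the pilot before discarding samples over their AKT bands. By default, start by passing evenly loaded samples with reduced downstream phosphorylation, whether total AKT falls or holds steady.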